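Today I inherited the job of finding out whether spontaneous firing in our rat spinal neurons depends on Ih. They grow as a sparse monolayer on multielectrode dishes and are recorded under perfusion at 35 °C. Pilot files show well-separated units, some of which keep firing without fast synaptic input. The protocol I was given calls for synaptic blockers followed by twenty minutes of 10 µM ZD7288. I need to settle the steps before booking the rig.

My first question is whether the drug will have acted by the time I measure. That becomes a serious problem in thick adult slices at room temperature, where ZD7288 can take 70–90 minutes to block Ih almost fully. Slow movement through tissue is probably part of the reason, and an early measurement then understates the effect.

These neurons form a warm, sparse monolayer in direct contact with the perfusate. There is no depth of tissue to cross, so I have no reason to import a ninety-minute wait. I will keep the twenty minutes.

1. I will record ten minutes of stable baseline and save each unit's waveform.
2. I will apply 5 µM NBQX and 20 µM picrotoxin for the protocol's usual period, taking the final five minutes as control. This makes it less likely that I will mistake lost input for a direct effect.
3. Among units still active, I will divide the standard deviation of the intervals by their mean, using burst onsets where cells burst. Those below 0.5 count as regular and get their own analysis.
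4. I will add 10 µM ZD7288 for twenty minutes, with the synaptic blockers still present.
5. I will divide the rate during drug minutes 15–20 by the control rate, counting 0.20 or less as inhibited.
6. I will put sister dishes through the same schedule with vehicle to see how much firing fades unaided.
7. I will inspect waveforms across each session and exclude units that shrink into the noise.

If units fall silent in drug while those in vehicle keep going, I will report evidence for Ih dependence, noting that the blocker has other actions. Units that continue will be reported as resistant to this treatment. The standard rig booking will do.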